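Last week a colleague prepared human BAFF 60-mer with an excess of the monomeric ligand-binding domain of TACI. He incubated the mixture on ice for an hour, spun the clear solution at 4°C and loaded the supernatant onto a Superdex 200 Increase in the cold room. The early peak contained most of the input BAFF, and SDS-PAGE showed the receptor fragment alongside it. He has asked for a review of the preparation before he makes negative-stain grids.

The preparation is sound, and he should go on to the grids. A cold spin causes trouble when BAFF 60-mer is mixed with the bivalent Fc fusion atacicept, because that complex precipitates on ice and leaves mostly free receptor in solution. In that case, one keeps the pellet, dissolves it at room temperature and runs the column at room temperature.

His receptor is a monomer with one binding site, so it cannot bridge particles. The mixture also stayed clear on ice, and most of the BAFF came through the column with receptor attached. There is no missing material to recover from a pellet and no reason to repeat the run warm.

He can dilute the early peak to about 20 µg/ml, stain with 2% uranyl formate and adjust the concentration after seeing the first grid. As usual, he should image BAFF alone beside it, since early elution does not show that particles are single and intact. Such a small fragment may barely change their outline, so the gel is his better evidence of binding.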